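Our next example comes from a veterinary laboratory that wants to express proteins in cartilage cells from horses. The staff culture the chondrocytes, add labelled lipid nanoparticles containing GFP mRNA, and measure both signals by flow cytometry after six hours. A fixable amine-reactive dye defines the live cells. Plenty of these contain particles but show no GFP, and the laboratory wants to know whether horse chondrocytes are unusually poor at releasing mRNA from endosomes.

Before blaming the horse, ask whether the treatment has hurt the cells. In cancer cell lines, lipid nanoparticles can quickly generate a damaged population that holds nearly as much particle label as its neighbours while producing very little protein. An amine-reactive dye can leave something like half of it in the live gate. That figure is known only for HeLa cells with eFluor 450 at 1:2,500, so for chondrocytes we have to check.

Begin with singlets, cleared of debris, from treated and untreated cultures. Look for a treated population whose forward scatter has dropped while its side scatter has barely moved, and gate it apart from the main one. Then project the particle-containing, GFP-negative cells onto that plot. If they gather in the shifted gate, injury becomes the leading suspect.

To confirm it, suspend unfixed cells in calcium-containing binding buffer with titrated Annexin V and propidium iodide, the latter at 5 µg/mL. After 15–30 minutes in darkness at room temperature, dilute in the same buffer and measure directly, omitting any wash. Companion cultures given unlabelled particles with non-fluorescent cargo solve any spectral clash. Compare the fixable dye against these stains in treated chondrocytes, because success on heat-killed cells does not validate it here.

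We now report shifted, stain-positive cells as damaged or dying. The laboratory's question about endosomes belongs to the cells that scatter normally and take neither stain.

We can also calculate how contaminated the first analysis was. Subtract the fraction of singlets removed by the dye, e, from the fraction damaged, d, and divide by 1 − e. Illustrative values of 0.20 damaged and 0.10 removed give one damaged cell in every nine called live.

Finally, tabulate both populations' frequencies, uptake, expression and absolute numbers for each dose and harvest, since cell loss can look like catching up. Should the chondrocytes show no scatter shift and the stains agree, the laboratory can proceed with its usual gates.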